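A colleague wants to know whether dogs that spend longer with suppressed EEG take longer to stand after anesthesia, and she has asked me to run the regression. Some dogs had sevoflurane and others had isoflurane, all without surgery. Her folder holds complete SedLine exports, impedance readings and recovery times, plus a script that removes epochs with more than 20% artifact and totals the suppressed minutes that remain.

The regression depends on those totals, so I need to see what the script throws away. SedLine can label a still dog's nearly flat EEG as artifact. The most suppressed animals could then lose the most minutes, which would distort the slope.

The loss might also masquerade as a drug effect. At peak suppression, artifact can sit well above its awake level under sevoflurane and below it under isoflurane, as it can under propofol. That contrast has no established cause and little evidence behind it, so I will tabulate the removed time by dog and drug.

Most of my effort goes into rebuilding the predictor. I will view the waveform alongside suppression ratio and muscle activity, and restore flat stretches where muscles are quiet and impedance is acceptable. Stretches obscured by movement or bad electrodes stay missing. Dogs with few flags get reviewed too, since they may still be heavily suppressed. Then I will total the suppressed time myself and check 100 × suppressed time / total time against the monitor's ratio. Finally, I will fit the model with both her totals and mine, and show her whether the conclusion changes.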